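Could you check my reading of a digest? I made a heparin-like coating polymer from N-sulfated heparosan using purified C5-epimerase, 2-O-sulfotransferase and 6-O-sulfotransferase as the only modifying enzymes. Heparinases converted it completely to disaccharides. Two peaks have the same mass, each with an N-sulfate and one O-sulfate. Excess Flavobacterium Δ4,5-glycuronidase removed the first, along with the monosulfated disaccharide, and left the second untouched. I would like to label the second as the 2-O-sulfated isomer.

Your reading is sound. Survival after glycuronidase becomes misleading with 3-O-sulfated tetrasaccharides, which often escape cleavage even when their terminal 2-position is free. Those compounds call for Δ4,5 2-O-sulfatase and an ultraviolet cross-check. Your polymer never met a 3-O-sulfotransferase, however, and your peaks are ordinary disaccharides, so that concern does not apply.

For these substrates, the familiar specificity holds. A 2-O-sulfate on the unsaturated uronic acid blocks the enzyme, whereas the isomer carrying its O-sulfate at the glucosamine 6-position is readily cleaved. The loss of the other peaks also shows that the enzyme was working in that very tube.

Go ahead and label the surviving peak as the 2-O-sulfated isomer and the consumed peak as the 6-O-sulfated isomer. Match their retention times to your usual commercial disaccharide standards, as you would in any composition analysis. Then integrate the untreated trace, apply your calibration, and report each as a mole percentage of total disaccharides. You have no need for an additional enzyme treatment to make this assignment.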